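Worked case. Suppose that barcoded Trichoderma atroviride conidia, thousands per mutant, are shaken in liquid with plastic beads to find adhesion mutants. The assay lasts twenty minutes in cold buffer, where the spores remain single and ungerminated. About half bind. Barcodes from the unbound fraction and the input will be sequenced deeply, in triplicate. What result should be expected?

A sampling bottleneck can be dismissed, since every mutant is represented thousands of times. The shaken pool, however, resembles assays in which individuals knit together and accidental head starts probably swamp genetic differences. Liquid-grown mycelium of this species can give replicate correlations near 0.1, against about 0.6 for new conidia from plates.

For that to happen, hyphae must grow. Here none form, and every nucleus stays in its own freely mixing spore.

Expect most barcodes to keep their relative abundance, and any poorly adhering mutants to be enriched, by up to about twofold because half the pool is removed. Run the assay in liquid as planned. Remove the beads, pellet the unbound spores, extract DNA, and score each barcode as the log2 ratio of its unbound share to its input share.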